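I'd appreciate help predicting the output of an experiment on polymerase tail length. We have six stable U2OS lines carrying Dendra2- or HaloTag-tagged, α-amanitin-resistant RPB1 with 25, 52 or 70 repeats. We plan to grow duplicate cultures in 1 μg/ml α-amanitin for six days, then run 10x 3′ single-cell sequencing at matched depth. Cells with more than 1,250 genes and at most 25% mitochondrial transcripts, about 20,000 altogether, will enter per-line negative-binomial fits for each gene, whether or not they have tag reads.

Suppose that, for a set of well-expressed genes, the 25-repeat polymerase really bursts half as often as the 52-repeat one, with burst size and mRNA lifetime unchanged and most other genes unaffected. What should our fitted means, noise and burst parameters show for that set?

I picture one cell entering α-amanitin. Its native RPB1 is inhibited and degraded, so over the following days it must transcribe with the resistant polymerase or stop growing and die. By day six, most of its original mRNA has turned over. Could a cell without tag reads lack the engineered polymerase? Such cells would need to be a sizeable fraction to blur the comparison, yet these are stable lines under selection that pass a transcript-complexity filter. Missing tag reads much more likely reflect sparse capture, so I would keep those cells.

Next the cell is detached, washed and left waiting for its droplet. It may induce stress genes, but a prompt, cold preparation is short compared with most mRNA lifetimes of several hours. Its counts should still reflect bursting in culture.

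The cell also has its own size and cycle stage, which add variation unrelated to bursting. As a rough example, if bursting contributes 0.2 to the dispersion and these factors add 0.05, halving frequency moves the total from 0.25 to 0.45. That softens the twofold change, most noticeably for the most frequently bursting genes, so I would include cell size factors in the fits.

I expect the 25-repeat lines to show about half the mean, up to twice the squared coefficient of variation, and a similar Fano factor. The negative-binomial shape, which estimates bursts per mRNA lifetime, should roughly halve, while fitted burst size stays about the same, scaled down by capture efficiency in both. Because most genes are unaffected, matching depth should preserve this difference.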